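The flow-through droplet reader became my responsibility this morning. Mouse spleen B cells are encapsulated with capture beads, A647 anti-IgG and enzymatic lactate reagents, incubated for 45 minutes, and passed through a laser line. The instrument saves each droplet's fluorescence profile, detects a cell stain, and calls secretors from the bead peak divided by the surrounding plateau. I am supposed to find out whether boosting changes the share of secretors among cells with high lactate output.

Before trusting any secretor call, I must run the same live cells with and without lactate reagents, boosted samples included, and examine total A647 per droplet. With those reagents, anywhere from a tenth to more than half of B cells may destroy the dye. Using a laser reader changes none of that chemistry. Peak over plateau can obscure the loss, and cell-free standards will miss it.

I cannot follow individual droplets here, so equally sized empty ones must stand in for starting brightness. I will integrate each profile and calculate loss as 100 × (median empty signal − occupied signal) / median empty signal. That is an adaptation, which I will check by imaging an aliquot every ten minutes. My threshold will be the median loss plus three standard deviations among occupied, kit-free droplets.

Anything above it gets logged as IgG unmeasurable, with the fraction reported by group. Gating those events away would preferentially remove the high-lactate cells I was asked about. If they are numerous, I will give overall secretion from the kit-free run and explain that the high-lactate comparison remains unresolved.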